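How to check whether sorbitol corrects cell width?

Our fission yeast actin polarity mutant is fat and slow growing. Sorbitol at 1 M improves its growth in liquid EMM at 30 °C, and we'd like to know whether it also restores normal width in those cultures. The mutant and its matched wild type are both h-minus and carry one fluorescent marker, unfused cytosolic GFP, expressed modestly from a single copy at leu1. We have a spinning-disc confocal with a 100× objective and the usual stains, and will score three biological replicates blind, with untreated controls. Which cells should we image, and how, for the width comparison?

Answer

Sorbitol does different things to width on different timescales. Within minutes it draws water out and shrinks cells, which could pass for rescue, but they then accumulate glycerol and recover turgor. True correction is slower, because the existing side wall is largely inherited and a narrower shape has to be built by new tip growth. Cultures kept exponential in sorbitol for eight to ten generations should be past both stages, and treated wild type will show any general narrowing that remains.

Over that period a slow mutant could in principle be overtaken by suppressors. A rare variant is unlikely to dominate so few doublings from a fresh inoculum, though, and would hardly do so equally in three independent cultures. Mating will not distort the shapes either, since these are h-minus cells with plenty of nitrogen.

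Cell cycle stage matters a little more. Wild-type width is almost constant, but a polarity mutant may swell as it grows, and sorbitol could shift the age distribution. Taking septated cells gives you a comparable stage and picks cells that are actually dividing. Choose them by the septum alone, however odd their shape.

As for the outline, a tagged polarity protein or actin reporter might alter the phenotype, but modest unfused GFP shared by both strains gives no such cause for concern. Its apparent edge does depend on thresholding and vacuoles, whereas calcofluor marks the wall and septum together. A brief stain leaves no time for it to disturb growth.

I would therefore image live, septated, calcofluor-stained cells from all four adapted, exponential cultures, taking short z-stacks and measuring maximum wall-to-wall width in the medial plane. Fifty or so per culture is enough, with replicate means used to test whether sorbitol closes the gap between mutant and wild type. Stain and mount each sample in its own growth medium without squashing it, because rinsing away the sorbitol would swell the cells. I am confident this straightforward comparison will answer your question.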